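Does a cell that passes inspection necessarily work? After certain drugs, Leishmania parasites keep sealed membranes and fluorescent protein, although their cultures mostly never resume growth during follow-up. Other lines look dead and recover. Why they differ is unknown, but appearance can put them in the wrong order.

Bacillus spores carrying a plasmid for a fluorescent surface protein nearly all keep its resistance marker, yet many are dark. The reason is unsettled, but glowing also requires the protein to be made, matured and attached. Each inspection checks just one prerequisite of success.

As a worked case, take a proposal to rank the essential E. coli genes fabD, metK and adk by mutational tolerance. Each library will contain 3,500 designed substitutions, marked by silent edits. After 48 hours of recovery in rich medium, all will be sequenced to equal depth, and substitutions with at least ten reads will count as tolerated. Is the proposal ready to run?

Here too, a prerequisite is being scored as the achievement. Carrying an edit, like carrying the marker, doesn't establish a working protein, and the real test, as for the parasites, is continued multiplication. Defective variants of essential genes can outlast two days of recovery and then drop out at gene-specific rates. The proposal would overrate tolerance, most for the slowest library, and could misorder the genes despite their identical treatment.

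It needs a growth phase. Expand each library overnight, call that generation zero, and passage three cultures, keeping OD600 at or below 0.5 and transferring roughly 1,000 edited cells per variant. Sequence at 5, 10 and 15 generations. Apply the ten-read rule at a single endpoint where dropout has largely ceased for all three genes, going beyond 15 if any is still losing variants.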